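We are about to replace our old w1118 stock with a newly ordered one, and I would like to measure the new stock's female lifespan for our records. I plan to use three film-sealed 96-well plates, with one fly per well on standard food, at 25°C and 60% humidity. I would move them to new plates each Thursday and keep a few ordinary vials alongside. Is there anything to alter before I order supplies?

Your plan can stand. I would ask for transfers every 2–3 days if you were including Canton-S or Oregon-R males, whose four-week survival suffers when these plates are changed only weekly, or flies whose tolerance was unknown. You are using only w1118, and under your conditions its females, like its males, live about as long as the literature reports with one change a week.

Fill each well with 170 µL of food and apply the film. Collect females of a single age and mating status, then aspirate each through a cross-shaped slit without anesthetizing her. Stock your vials from the same collection and tend them as you normally do.

Record deaths on the same days in plates and vials until the last fly dies, treating escapes as censored observations. Plot a survival curve for each type of housing and file the medians with the food recipe and incubator settings.

Additional transfers would roughly triple your plate use and handling. Order three plates for each week of the assay and keep your Thursday changes.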